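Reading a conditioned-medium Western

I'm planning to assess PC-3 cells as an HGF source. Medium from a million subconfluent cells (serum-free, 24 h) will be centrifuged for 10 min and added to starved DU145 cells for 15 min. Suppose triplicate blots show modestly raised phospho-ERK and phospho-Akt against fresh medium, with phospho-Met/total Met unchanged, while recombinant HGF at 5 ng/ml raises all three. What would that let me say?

If I picture an HGF molecule leaving a PC-3 cell, it emerges as a single-chain precursor that needs cleavage to activate Met. It waits up to 24 hours without serum proteases, stays in solution through the spin, and gets 15 minutes on DU145 cells. Could it arrive still inactive? Some could, and mature recombinant HGF doesn't test that step. However, prostate carcinoma cells carry their own activating proteases, such as matriptase, so it has opportunities during collection and on arrival. To hide a substantial supply, processing would have to fail almost completely. I think that is less likely than there being little HGF, though it confines my claim to activity.

Meanwhile, the starved DU145 cells suddenly meet a day's worth of other secretions, including EGFR ligands, which readily explain modest ERK and Akt activation. Fifteen minutes suits Met phosphorylation, and the recombinant control shows that the cells and blot can report it.

I would conclude that PC-3 medium collected this way contains no detectable Met-activating HGF, under conditions where 5 ng/ml is detected, and that the ERK and Akt responses probably come from other factors. It isn't a useful source of active HGF as prepared. To claim that no HGF protein is secreted, I would need an immunoassay that also recognises the precursor.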